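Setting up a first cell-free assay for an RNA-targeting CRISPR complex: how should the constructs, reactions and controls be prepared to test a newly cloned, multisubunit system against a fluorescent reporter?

Start with the complex, guide and a small amount of reporter plasmid added together, and follow the kinetics, because fluorescent protein made before assembly hides knockdown. Expressing the complex first is tempting, but it can erase repression by type III-A Csm.

- Clone all subunits and the crRNA processing enzyme with E. coli ribosome binding sites. For type III, include Cas6 and any associated Csm6 or Csx1.
- Design three guides complementary to the 5' untranslated or early coding region, each between native repeats. Late sites may fail even with an active complex. For type III, avoid pairing between the crRNA tag and target flank.
- Column-clean the plasmids and elute in water, since salts and RNase A inhibit extracts.
- Start with sealed 5 to 10 µL reactions containing 2 to 5 nM each of Cas and guide plasmids and 0.1 to 1 nM reporter, supplying T7 polymerase if needed. Read every ten minutes overnight. Use 29°C, or 37°C for systems from warmer hosts.
- Run triplicates with equal total DNA, including a nontargeting guide, guide without Cas, reporter alone, no DNA and the kit control.

Titrate the reporter alone first and choose the lowest dose comfortably above background. Judge knockdown by slopes against the nontargeting guide, which accounts for expression burden, and confirm hits with a nuclease-dead mutant.

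The best timing may differ between systems, so if knockdown is weak, test a two to three hour head start alongside, with its own nontargeting control. If the operon expresses poorly, separate plasmids let you balance subunits. Purified complex is better when you need a defined dose.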